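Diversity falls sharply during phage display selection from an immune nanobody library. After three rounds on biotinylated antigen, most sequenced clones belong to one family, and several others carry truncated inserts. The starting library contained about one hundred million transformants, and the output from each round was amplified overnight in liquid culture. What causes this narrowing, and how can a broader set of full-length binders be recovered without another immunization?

The likeliest cause is growth competition during overnight liquid amplification. Truncated clones burden the bacteria less and take over, while three rounds of selection also favor one well-displayed or high-affinity family. Your missing binders are probably still in the early outputs.

1. Go back to round one or two and screen 100 to 200 colonies by PCR, periplasmic ELISA and sequencing, grouping by CDR3. Immune libraries often need only one or two rounds.
2. Amplify on large agar plates with 2% glucose at 30°C to repress expression and limit competition. Remove glucose only for phage production, and inoculate with at least ten times the diversity you are carrying.
3. Run PCR on about 24 colonies from the library and each round. Rising truncation points to growth bias, whereas a high starting level points to construction. Either way, gel-purifying and recloning full-length inserts cleans up the pool.
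4. Keep selection gentle, with around 50 to 100 nM antigen initially. Deplete on streptavidin beads and alternate with neutravidin to remove matrix binders.
5. If the same family returns, mask its epitope with the purified dominant nanobody and pan the original library again.

Should diversity remain low, deep-sequence the early outputs and synthesize rare families that enrich, or rebuild from stored cDNA. Keep the dominant clone too, as it may be excellent.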